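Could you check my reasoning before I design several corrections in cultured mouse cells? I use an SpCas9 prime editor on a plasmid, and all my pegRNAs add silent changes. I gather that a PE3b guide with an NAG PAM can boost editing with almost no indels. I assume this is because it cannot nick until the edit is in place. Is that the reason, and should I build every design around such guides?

It could be the reason, but that has not been shown. These guides are designed to nick mainly after editing, yet the low indels might instead reflect the particular site and edit, or a weak nick lying near the first one.

What is known is narrower. In a mouse cell line, with delivery and silent changes like yours, there is at least one site where an NAG guide lifts editing about 1.4-fold over no second nick, with indels comfortably under 1%. That justifies widening your search, since looking only at NGG would miss such a guide. It does not show that NAG beats NGG at the same site.

For each correction, list PE3b guides at both PAMs alongside your NGG PE3 candidates. In the cells and transfection conditions you will really use, compare the NAG guide, the strongest NGG guide and a non-targeting guide in three replicates. Match the editor, pegRNA and total guide dose. Sequence for correction and indels, with an untreated sample as baseline.

Then build each design around its own best corrector with acceptable indels, including no nicking guide if that wins.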